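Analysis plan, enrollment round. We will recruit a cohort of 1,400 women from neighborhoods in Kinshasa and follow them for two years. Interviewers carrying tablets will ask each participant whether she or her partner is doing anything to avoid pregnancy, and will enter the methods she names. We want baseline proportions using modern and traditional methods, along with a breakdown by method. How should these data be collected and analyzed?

Reported contraceptive use depends on how the question is asked. Among women at selected sites in DRC, Ghana, Kenya and Nigeria, following an open question with a description of each method usually lifts reported modern use by a few percentage points, sometimes by more than ten. Implant and injectable reports can roughly double. Results differ between labs, with some finding no modern gain, so we will run a local pilot before fixing the enrollment form.

1. The first screen will read, "Between now and the last one month, did you or your partner do anything or try in any way to delay or avoid getting pregnant?"
2. The tablet will then show a detailed description and a question for every method not volunteered, modern as well as traditional. A "no" on the first screen will not skip these items. Appointments will be lengthened accordingly.
3. Spontaneous and prompted answers will occupy separate fields.
4. At each stage, we will classify women as modern-only, traditional-only, concurrent users or nonusers. Withdrawal and periodic abstinence are traditional, while lactational amenorrhea and standard days are modern.
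5. Modern prevalence will be modern-only plus concurrent users, divided by all respondents. Traditional prevalence will include only traditional-only users under most-effective-method coding, and will add concurrent users under any-use coding. We will show both, because a modern lead in gains under the first rule can vanish or reverse under the second.
6. With consent, we will look up implant and injectable reports in clinic records and compare confirmation rates for prompt-only and spontaneous reports. Similar rates will point to real missed use of these two methods. A much lower prompt-only rate will suggest overreporting, allowing that covert use may be harder to confirm.

Because we need traditional prevalence too, we will judge the pilot on both types. If its gains hold up, we will keep the full prompts and publish both baselines, designating neither as the true value.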